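Dear student,

Staining the muscle around prostate glands is supposed to reveal where a tumour has broken out. In mice with MYC-driven tumours, though, that coat often vanishes while the growth is still confined. Anyone scoring its absence as invasion finds too much cancer.

Microbiologists can be equally generous when they count *Pseudomonas* colonies that make halos on milk plates as contributors to communal digestion. A halo mostly reflects one enzyme. Living on milk protein takes another too, which some halo makers leave their neighbours to provide.

Both observers see part of a job and give credit for all of it. That brings me to your proposal.

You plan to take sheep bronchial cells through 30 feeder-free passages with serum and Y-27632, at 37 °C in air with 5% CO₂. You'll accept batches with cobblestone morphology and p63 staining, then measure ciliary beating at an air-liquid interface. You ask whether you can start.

Your cobblestones and p63 are the missing muscle and the halo, while a durable ciliated sheet is the whole job. You could accept every batch and have nothing to film.

I suspect this particularly because pig airway cells grown your way pass such checks, then almost always come apart during differentiation, even in low oxygen. Expansion at 2% O₂ can prevent that, for reasons unknown. I cannot promise that sheep behave alike.

So please amend the plan first. Split your fresh isolate between 2% and ambient oxygen, with 10 µM Y-27632, freezing vials as you go. At passage 30, differentiate both in ambient oxygen with the inhibitor still present. Watch for detachment and collapsing resistance by day 14, and accept only batches that remain intact and ciliated after three weeks or more.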